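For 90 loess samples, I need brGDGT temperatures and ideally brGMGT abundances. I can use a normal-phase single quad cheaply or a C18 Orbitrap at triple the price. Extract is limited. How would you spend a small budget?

I'd run all 90 on the normal-phase single quad. With the right columns it separates 5-methyl from 6-methyl brGDGTs, which ordinary C18 methods don't do well. That matters because 6-methyl isomers often dominate in alkaline loess, and MBT′5Me temperatures depend on the separation.

Ask for two BEH HILIC columns in series (each 2.1 × 150 mm, 1.7 µm), with hexane/isopropanol at 0.2 mL/min and positive APCI. Monitor m/z 1022, 1020, 1018, 1036, 1034, 1032, 1050, 1048 and 1046, plus 744 for a C46 internal standard and 1292 if you want BIT. The brGMGTs come in the same injection at 1020, 1034 and 1048, provided you record long enough to catch these later peaks. Their abundances will be semiquantitative.

Dissolve each polar fraction in about 50 µL of 99:1 hexane/isopropanol in a tapered insert and inject 10 µL. Try six contrasting samples first, alongside a peat or lake extract known to contain brGMGTs. They may be scarce in loess, and that control distinguishes low abundance from a missed window.

Put any leftover money into five to ten Orbitrap runs to confirm doubtful brGMGT peaks by MS/MS or look for traces. I'd only shift more of the budget there if brGMGTs become the main question and the quad can't detect them.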